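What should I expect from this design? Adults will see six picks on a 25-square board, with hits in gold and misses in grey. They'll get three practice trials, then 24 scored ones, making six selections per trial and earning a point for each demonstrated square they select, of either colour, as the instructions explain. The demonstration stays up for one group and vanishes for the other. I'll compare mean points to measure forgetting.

Your design resembles one in which the mean misleads by blending people with different aims. When the aim is to find rewards, hiding the demonstration can lead a few adults to reproduce it, misses and all, despite understanding the rules. Their lost rewards then look like forgetting throughout the group, so each person's strategy has to be identified.

For that to happen, faithful copying must count against someone. You pay for grey and gold alike, so exact reproduction is the goal and earns full marks. This is an ordinary test of spatial recall.

Expect nearly perfect scores with the demonstration showing, and probably lower ones without it. Average each participant's points over the 24 trials, compare the two groups, and interpret the shortfall as the cost of relying on memory.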